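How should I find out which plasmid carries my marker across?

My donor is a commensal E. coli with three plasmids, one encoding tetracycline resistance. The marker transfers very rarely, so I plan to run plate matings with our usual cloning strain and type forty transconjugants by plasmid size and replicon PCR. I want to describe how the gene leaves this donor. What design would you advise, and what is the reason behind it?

Split each of several independent donor cultures among several recipient strains, then see whether product types follow recipient or culture. With one Salmonella IncA/C–IncX1 donor, different recipients yield different main products, so a single strain can hide routes. Results differ between labs, which is why your donor needs its own check.

Nobody knows the cause. Strains might admit or maintain different products, but that is only a possibility.

If types follow culture, add independent matings. In any case, report each recipient separately, and claim nothing beyond those strains even if they agree.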